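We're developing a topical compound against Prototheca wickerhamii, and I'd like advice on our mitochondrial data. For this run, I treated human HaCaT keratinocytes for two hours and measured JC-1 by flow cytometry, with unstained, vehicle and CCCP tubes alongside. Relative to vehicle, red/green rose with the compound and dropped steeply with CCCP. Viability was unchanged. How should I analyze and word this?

Read it the usual way. A rising ratio loses its directional meaning when the depolarizing control fails to lower it, as can happen in P. wickerhamii itself. You stained human cells, and your CCCP tube fell as expected, so that concern does not apply.

Gate on single cells, subtract unstained background from both channels and calculate red/green. Divide each treated value by its matched vehicle value, then summarize across independent cultures with a confidence interval. Show CCCP on the same graph, and describe the compound's effect as consistent with mitochondrial hyperpolarization.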